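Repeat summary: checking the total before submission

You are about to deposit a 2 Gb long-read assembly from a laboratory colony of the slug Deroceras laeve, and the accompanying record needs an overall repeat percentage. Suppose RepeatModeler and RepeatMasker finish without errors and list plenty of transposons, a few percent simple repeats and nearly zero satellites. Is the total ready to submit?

The total is too low. For this genome, an error-free run still overlooks most tandem repeats, and searching for them directly adds over a quarter of the assembly. The empty satellite row is no evidence that they are scarce.

To fix it, hardmask interspersed repeats in a duplicate FASTA and search that file with standalone Tandem Repeats Finder. Pool the hits with RepeatMasker's, collapse overlaps so that each base counts once, and divide by assembly length. Submit this value, together with the search settings and the number of bases it added.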